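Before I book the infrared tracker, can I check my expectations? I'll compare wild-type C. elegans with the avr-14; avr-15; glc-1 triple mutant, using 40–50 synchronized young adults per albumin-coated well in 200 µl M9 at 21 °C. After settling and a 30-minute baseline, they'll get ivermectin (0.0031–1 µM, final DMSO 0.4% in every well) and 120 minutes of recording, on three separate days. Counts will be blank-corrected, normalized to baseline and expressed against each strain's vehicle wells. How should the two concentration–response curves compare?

That triple mutant lacks three glutamate-gated chloride channel subunits through which ivermectin paralyzes worms, so I'd expect widely separated curves. Could the DMSO muddy that? It can affect movement at a few percent, but 0.4% for two hours is well tolerated. It's also identical in every well, and each strain has its own vehicle reference, so any small solvent effect divides out.

Wild-type activity should fall with concentration and time, approaching paralysis at 1 µM, with a midpoint at roughly tens to a few hundred nanomolar. The mutant should stay near vehicle levels, perhaps dipping at the top, so you'll probably report its IC50 as above 1 µM. Go ahead and book it.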